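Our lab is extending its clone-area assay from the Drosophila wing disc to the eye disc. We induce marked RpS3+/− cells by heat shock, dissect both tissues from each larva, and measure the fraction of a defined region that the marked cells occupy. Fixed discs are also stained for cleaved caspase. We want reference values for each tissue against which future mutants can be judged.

Build separate references for males and females. In the wing pouch, Minute cells occupy substantially less area in males, although border apoptosis is not detectably different. This comes from a single laboratory, and neither the size nor the direction should be assumed for the eye.

1. **Sort larvae by sex before dissection and keep their tissues in labelled tubes.** A mixed reference equals pM + (1 − p)F, with p the proportion of males and M and F the means for each sex. Any later sample with a different p could then look abnormal without a genetic effect.

2. **Draw both sexes from the same vial.** Shared food and heat shock keep batch differences out of the comparison.

3. **Divide loser area by the area of the region.** Use the pouch for the wing and fixed landmarks for the eye. Plot every disc by sex, since pooling can give two clusters whose mean describes neither.

4. **Use the wing as your benchmark.** Expect most male values to fall below most female values. Let the eye data establish their own pattern, as sex effects need not carry over between tissues or kinds of competition.

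5. **Measure competitive death independently.** Image the whole epithelial depth so that basal dying cells are included. Score the apoptotic fraction of losers within two cell diameters of winners, about 8 µm in the wing, and in clone centres. Less coverage with similar border death points towards growth and does not demonstrate stronger competition.

6. **Examine induction if a gap appears in the eye.** Repeat with neutral clones and with an autosomal hs-FLP. In the wing, neutral clones lack the gap and autosomal FLP preserves it, making FLP dosage an improbable explanation.

7. **Give every future mutant its own same-sex, same-batch controls.** Coverage varies between heat shocks, so stored reference values are only a guide.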